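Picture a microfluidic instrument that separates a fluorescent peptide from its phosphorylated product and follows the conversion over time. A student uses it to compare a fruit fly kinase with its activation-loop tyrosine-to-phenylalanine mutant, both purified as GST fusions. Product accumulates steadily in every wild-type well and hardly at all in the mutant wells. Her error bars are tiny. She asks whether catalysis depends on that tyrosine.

Every rate she records belongs to a whole fusion protein, and the tag need not affect mutant and wild type equally. Her mutant might work well attached to MBP, although wild type is active with either partner. Perhaps MBP props up a fragile protein, or GST dimerization worsens a small defect. The evidence is slim, and neither explanation is established. More wells, or a different detector, would simply reproduce what this construct does.

So what should she do? Above all, she should make both fusions of the wild type, the mutant and a kinase-dead control together. Ideally, she also cleaves some of each and removes the tag. She loads equal molar amounts, takes initial rates, and measures autophosphorylation alongside.

Within each format, she subtracts the dead control's rate from the other two and divides mutant by wild type. Then she asks whether those ratios differ more than independent preparations do. If so, she has a construct-dependent effect. Only ratios consistently near zero let her say the tyrosine is required in vitro.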